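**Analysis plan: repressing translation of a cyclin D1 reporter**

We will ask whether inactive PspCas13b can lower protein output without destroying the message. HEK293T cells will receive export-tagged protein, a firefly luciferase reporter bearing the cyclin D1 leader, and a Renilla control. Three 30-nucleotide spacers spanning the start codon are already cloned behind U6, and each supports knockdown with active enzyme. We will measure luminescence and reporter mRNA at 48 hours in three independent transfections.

First, move the spacers into a U1 cassette, whose guides are capped and exported. U6 guides stay mostly nuclear, so blocking may fail even with spacers that support cleavage. The cassette will contain the human U1 promoter (about 400 bp), +1 adenosine, spacer, direct repeat, native downstream region (about ten nucleotides) and 3′ box. The whole snRNA body, including stem-loop 4 and the Sm site, will be removed. For each promoter, we will divide firefly/Renilla by its own non-targeting value. A lower ratio with unchanged mRNA will count as translational repression.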